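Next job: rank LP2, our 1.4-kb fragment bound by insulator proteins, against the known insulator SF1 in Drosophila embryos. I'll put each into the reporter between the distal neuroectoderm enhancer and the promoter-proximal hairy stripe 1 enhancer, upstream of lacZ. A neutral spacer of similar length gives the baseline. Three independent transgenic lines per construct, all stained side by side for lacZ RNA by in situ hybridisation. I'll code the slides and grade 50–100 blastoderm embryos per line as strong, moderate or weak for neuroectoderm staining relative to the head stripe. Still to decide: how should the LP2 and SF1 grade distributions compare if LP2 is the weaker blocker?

Both inserts sit beside the neuroectoderm enhancer, so silencing could resemble blocking. However, the hairy enhancer flanks the other side, and a general silencer should dim the head stripe too. Mimicking insulation would require selective repression of the neuroectoderm enhancer, which nothing here suggests for a fragment bound by insulator proteins. Grading against the stripe is therefore a sound basis for ranking.

If LP2 is the weaker blocker, its lines should have more strong and moderate embryos, and fewer weak ones, than the SF1 lines. Expect neuroectoderm staining to run spacer strongest, LP2 intermediate and SF1 weakest, with head stripes similar throughout. Compare distributions line by line, treating the three lines as replicates.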